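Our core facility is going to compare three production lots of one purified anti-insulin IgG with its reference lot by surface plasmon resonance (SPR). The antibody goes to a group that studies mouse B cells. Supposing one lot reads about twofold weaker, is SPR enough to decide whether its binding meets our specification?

A quick verdict could blame the lot for a deteriorating chip, so run the reference before and after it. Use matched capture levels and one insulin dilution series, then compare replicate kon, koff and binding per unit of captured IgG.

Twofold SPR gaps can mislead when you choose between different clones to serve as B cell receptors, since their order can flip on cells. You have one antibody in purified form, so receptor behavior cannot affect the answer. Accept or reject each lot against your preset SPR limits.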